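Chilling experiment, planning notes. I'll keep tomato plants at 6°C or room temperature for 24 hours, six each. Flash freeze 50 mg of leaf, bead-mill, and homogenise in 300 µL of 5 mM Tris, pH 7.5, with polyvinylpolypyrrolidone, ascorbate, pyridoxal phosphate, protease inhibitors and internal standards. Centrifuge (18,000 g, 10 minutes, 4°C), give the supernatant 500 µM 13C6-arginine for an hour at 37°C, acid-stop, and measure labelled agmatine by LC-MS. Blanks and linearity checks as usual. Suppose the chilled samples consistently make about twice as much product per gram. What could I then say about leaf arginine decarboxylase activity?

Let's follow the enzyme first. Freezing, milling and dilute buffer should release soluble ADC, while some stays with the debris we pellet. To fake a doubling, chilling would have to double the fraction recovered, which is unlikely with such thorough disruption. Chilled tomato can also wilt, but the leaves would have to lose half their fresh weight to explain this result.

Next we follow the labelled arginine. It mixes with the leaf's own arginine, diluted about sevenfold by extraction, and arginase can divert some to ornithine. The 500 µM addition should dominate that pool, and any arginine accumulated during chilling would lower labelled product. Once made, agmatine can continue towards putrescine. However, substrate depletion or product removal large enough to create a twofold difference should bend the time course, so linearity in both groups makes either unlikely. Acid then stops the reactions, and the internal standards account for analytical losses.

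We can therefore say that 24 hours at 6°C roughly doubled extractable leaf ADC activity per gram fresh weight, assayed at 37°C. That measures enzyme capacity, and does not tell us the flux inside a cold leaf or whether the enzyme became more abundant or more active.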